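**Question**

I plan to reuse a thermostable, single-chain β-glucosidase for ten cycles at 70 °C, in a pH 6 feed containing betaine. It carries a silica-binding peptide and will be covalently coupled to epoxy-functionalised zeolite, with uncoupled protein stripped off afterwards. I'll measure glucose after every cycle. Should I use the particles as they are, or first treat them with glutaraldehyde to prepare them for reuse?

**Best answer**

An immobilised layer meeting repeated changes of liquid does invite a question about retention. If its hold is reversible, material can wash away, and the declining signal gets mistaken for decay.

That happens when the peptide alone anchors an enzyme to bare zeolite. Betaine releases it, and a short, cold crosslinking step can need about 10% glutaraldehyde to tie the proteins together. At 0.5%, much remains removable.

Your enzyme, though, will be joined to the support by covalent bonds, which betaine cannot compete away. Being a single chain, it has no unattached subunits to shed either. Use the particles as they are: equilibrate them in your reaction buffer, run the ten cycles, and compare each glucose yield with the first.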